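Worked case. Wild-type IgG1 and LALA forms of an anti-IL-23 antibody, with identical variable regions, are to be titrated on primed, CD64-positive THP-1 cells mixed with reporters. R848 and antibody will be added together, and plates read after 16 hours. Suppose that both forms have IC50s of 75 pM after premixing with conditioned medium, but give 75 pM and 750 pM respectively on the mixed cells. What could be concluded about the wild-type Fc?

Solution. Damage to antigen binding by the mutations is the natural first thought, but the equal premixed values exclude it. More telling is that the comparison spans two different tasks, binding a finished pool and keeping pace with ongoing release near a receptor.

The second task is probably harder, since the target is locally abundant and can signal as soon as it appears. When a test becomes harder, an unchanged score may conceal a real advantage.

Here the THP-1 cells impose the extra difficulty, and LALA reveals its size. A reader who assumed equivalent assays would conclude that the wild-type Fc does nothing and that the LALA preparation fails in culture.

The better reading is that co-culture costs about tenfold in potency, and that the wild-type Fc offsets this, probably by holding antibody on CD64 where IL-23 emerges. Both results are as expected. Report the shifts, onefold and tenfold, together with the ratio between forms. To test the explanation, measure IL-23 transcripts for altered production, and repeat with CD64 blocked. If anchoring is responsible, the wild-type IC50 should move toward 750 pM.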